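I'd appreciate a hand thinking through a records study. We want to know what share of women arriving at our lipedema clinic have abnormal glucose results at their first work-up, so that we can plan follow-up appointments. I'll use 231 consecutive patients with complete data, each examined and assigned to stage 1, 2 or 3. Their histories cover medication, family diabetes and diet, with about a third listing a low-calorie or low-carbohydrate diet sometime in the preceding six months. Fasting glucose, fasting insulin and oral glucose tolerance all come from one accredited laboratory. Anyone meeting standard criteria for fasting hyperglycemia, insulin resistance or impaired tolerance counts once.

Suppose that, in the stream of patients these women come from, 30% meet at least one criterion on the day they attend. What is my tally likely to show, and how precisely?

With a true proportion of 30%, a sample of 231 women should contain about 69 who meet at least one criterion. The binomial standard deviation is the square root of 231 × 0.30 × 0.70, or about seven women, equivalent to three percentage points. Counting each woman once prevents overlap between criteria from inflating the total.

Recent dieting deserves consideration because calorie restriction can lower fasting glucose and insulin, while carbohydrate restriction just before testing can worsen glucose tolerance. About 77 women report a diet, although fewer will still be following it. Even a net ten-point change among all 77 would move the total by only about eight women, similar to the sampling error. More decisively, the stated 30% describes women as they attend, dieters included. Any dietary effect is already in that figure, and excluding them would make the sample less representative of those needing appointments.

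Requiring complete data could matter if full testing were reserved for women who looked at risk. As a rough illustration, omitting a tenth of arrivals whose prevalence was only 20% would raise the estimate by about one point. Omissions would have to be both common and selective to matter, and nothing described suggests that.

The tally should therefore be about 69 of 231, or 30%, with a 95% confidence interval of roughly 24–36%. Most such samples would yield between 56 and 83 women. Planning for about 30 follow-up patients per 100 new arrivals, with room for 36, is reasonable.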